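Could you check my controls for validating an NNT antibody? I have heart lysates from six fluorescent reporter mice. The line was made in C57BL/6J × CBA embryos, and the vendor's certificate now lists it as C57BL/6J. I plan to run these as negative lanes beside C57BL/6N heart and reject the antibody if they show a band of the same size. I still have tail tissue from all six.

You could end up rejecting a good antibody for detecting real NNT. Lines founded on mixed backgrounds can retain intact Nnt despite a C57BL/6J certificate. This happens even in Jackson-sourced K18-hACE2 mice, where an entire cohort can be carriers and backcrossing may leave some behind.

Before blotting, test all six tails with PCR that distinguishes the intact and deleted alleles. Use only homozygous deletion animals as negatives, and expect full-length protein from any carrier, including heterozygotes. Until a mouse is genotyped, its band cannot tell you whether the antibody is specific.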